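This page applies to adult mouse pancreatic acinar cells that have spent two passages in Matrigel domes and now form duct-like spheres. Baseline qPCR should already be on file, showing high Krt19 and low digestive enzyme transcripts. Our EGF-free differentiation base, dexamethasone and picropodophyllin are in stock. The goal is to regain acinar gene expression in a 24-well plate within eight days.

1. Feed base containing 10 µM dexamethasone plus 0.2 µM picropodophyllin on days 0 and 2, because both initiate the return to acinar identity.
2. Remove both through a complete medium change on day 4, and feed without them on day 6. Continuing seems natural, but late exposure blunts the enzyme rise.
3. Score Amylase and Cpa1 on day 8. Falling Krt19 and Mki67 cannot demonstrate maturation, since they drop whether or not you withdraw the drugs.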